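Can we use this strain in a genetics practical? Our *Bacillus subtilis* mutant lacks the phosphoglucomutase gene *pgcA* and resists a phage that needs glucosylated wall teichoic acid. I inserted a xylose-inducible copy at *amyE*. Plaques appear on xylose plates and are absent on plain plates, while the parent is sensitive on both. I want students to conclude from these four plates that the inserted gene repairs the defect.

**Best answer:** Add a pair of plates with the mutant carrying an empty cassette at *amyE*. Xylose is a nutrient as well as a switch, and sugars can sometimes reverse a sugar-metabolism phenotype without the missing gene. Your four plates would look identical under either explanation.

Have students titer the phage on all three strains, with and without xylose, and calculate efficiency of plating as test titer divided by parental titer on matching medium.

They should examine the empty cassette with xylose first. Continued resistance there, alongside sensitivity in your inducible strain, supports the intended conclusion. Partial recovery means that only the improvement beyond it belongs to *pgcA*. Equal recovery leaves the question open, and you should rebuild the strain with the native promoter.

Inducer rescue is known from limited work in another species, so I cannot say that xylose does it in *Bacillus*. These plates will tell you. Tracing pathways could miss an unknown route, and measuring wall glucose could miss a trace of receptor sufficient for infection.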